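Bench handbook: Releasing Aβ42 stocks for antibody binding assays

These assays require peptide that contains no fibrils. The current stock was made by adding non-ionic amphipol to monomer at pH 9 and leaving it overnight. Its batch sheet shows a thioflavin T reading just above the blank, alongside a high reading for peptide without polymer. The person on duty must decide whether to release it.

Stocks usually pass on low fluorescence, but this recipe can yield abundant, barely fluorescent fibrils, possibly because polymer shields them from dye.

1. Compare the stock, the equally aged control and polymer alone by negative-stain electron microscopy. Evidence for this effect is narrow, so inspect several fields yourself.

2. Reject stock containing fibrils, since the images override a low reading.

3. To obtain stable oligomers, form them in dodecyl phosphocholine, add amphipol, then remove detergent with adsorbent beads. This order can avoid fibrils.

4. Image again, because fluorescence scarcely separates the two outcomes.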